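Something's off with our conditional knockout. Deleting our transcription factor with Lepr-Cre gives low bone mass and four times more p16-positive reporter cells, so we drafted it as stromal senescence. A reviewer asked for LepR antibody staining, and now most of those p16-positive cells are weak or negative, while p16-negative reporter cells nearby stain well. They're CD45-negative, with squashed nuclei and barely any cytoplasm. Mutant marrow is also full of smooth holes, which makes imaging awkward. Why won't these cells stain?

They're most likely adipocytes. The smooth holes would be lipid droplets, which squash the nucleus and cytoplasm into a thin rim. LepR-positive stromal cells make most adult marrow fat and turn down LepR as they differentiate, but the Cre reporter stays on permanently. Good staining in their neighbours says the antibody works. Your knockout may therefore be shifting stroma from bone towards fat, which could also explain the low bone mass. Marrow adipocytes can stain for both p16 and SA-β-gal, so a pooled reporter count can rise without any increase in stromal senescence.

I'd work through it in this order:

1. Stain existing sections for perilipin 1 alongside the reporter, p16 and DAPI. Use confocal stacks to check that each nucleus belongs to a perilipin-ringed cell, since stromal cells squeezed between adipocytes can look similar. Go easy on detergent and avoid solvents if you add a lipid dye.

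2. Recount reporter cells as adipocytes, perilipin-negative LepR-positive stroma or other cells, in matched regions of both genotypes. For each mouse, record each group's number per marrow area and p16-positive fraction. Keep the sexes separate, as females can accumulate more fat. If the fourfold difference disappears within each group, it reflects a change in cell composition. Control distal tibia provides plenty of normal adipocytes for comparison.

3. Validate the p16 signal, because mouse p16 antibodies are notoriously unreliable. Use p16-null tissue if possible, and look for independent evidence such as telomere-associated damage foci or lamin B1 loss. Absent Ki67 won't help, as mature adipocytes don't divide anyway.

4. Test the fate shift by measuring adipocyte number and size, or by osmium micro-CT. Then check Pparg, Cebpa, Runx2 and Sp7 in freshly sorted stroma from young mice, before the fat accumulates, and compare adipogenic and osteogenic differentiation in culture. Remember that flow cytometry loses mature adipocytes, so higher Cdkn2a in sorted cells wouldn't identify the cells staining in your sections.

If the cells prove perilipin-negative, stroma that has downregulated LepR is the next candidate, so try PDGFR-beta staining with Lepr and Cxcl12 RNAscope.

Hold off on the senescence claim until you've recounted, since it needs at least a higher p16-positive fraction within stroma itself. If the increase lies in adipocytes, tell the reviewer and reframe the paper around your factor restraining marrow adipogenesis. Describe them as p16-positive Lepr-lineage adipocytes, as staining alone doesn't show that they are senescent or causing the bone loss.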